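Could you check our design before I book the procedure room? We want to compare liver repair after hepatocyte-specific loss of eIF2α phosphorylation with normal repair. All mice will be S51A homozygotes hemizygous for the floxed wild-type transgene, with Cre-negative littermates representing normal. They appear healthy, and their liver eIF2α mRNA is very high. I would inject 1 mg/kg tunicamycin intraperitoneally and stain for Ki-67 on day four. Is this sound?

Resting health cannot establish function under stress, and high mRNA cannot establish high protein. This transgene raises liver eIF2α protein by less than half. At your dose, the Cre-negative homozygotes die within three days with extensive hepatocyte death, probably from having too little wild-type protein, so you would lose your controls before collection.

Analyze them separately as possible partial loss-of-function mutants. Try collecting at 24 hours or sooner, or pilot a lower dose for day four, with humane endpoints. For normal repair, use Cre-negative heterozygous littermates carrying the transgene.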